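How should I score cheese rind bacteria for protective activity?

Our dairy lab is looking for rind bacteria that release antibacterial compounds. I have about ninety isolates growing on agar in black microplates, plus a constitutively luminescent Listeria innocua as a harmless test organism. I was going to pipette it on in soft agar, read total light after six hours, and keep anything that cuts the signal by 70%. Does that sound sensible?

The biggest improvement would be to suspend your Listeria in broth. With an overlay, a compound that travels badly through agar can leave live cells glowing around the edge. Your reader cannot tell where light comes from, so an excellent producer may resemble an ordinary competitor.

Drop the 70% rule as well, since bacteria that make no antibiotic can still dim a reporter. Add 100 µL of broth containing about 5 × 10^5 CFU/mL, hold the plates humid at 30°C, and read at 24 and 48 hours. Accept only wells that reach instrument background, meaning no more than the reporter-free blank mean plus four blank standard deviations.

The benefit of broth varies with the reporter, and I cannot vouch for its size with Listeria or soft agar. Run known producers, including one with a hydrophobic product, and nonproducers in both formats, and photograph the glow.

With dairy isolates, check pH too, because strong acid can put the light out. Screen in triplicate and confirm candidates from an untouched replica, as darkness does not prove killing.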